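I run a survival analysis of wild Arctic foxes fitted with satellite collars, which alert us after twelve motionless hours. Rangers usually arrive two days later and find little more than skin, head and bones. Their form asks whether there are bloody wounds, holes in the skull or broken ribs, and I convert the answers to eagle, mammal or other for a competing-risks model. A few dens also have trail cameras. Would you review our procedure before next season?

Your form is likely to undercount eagles. Birds can strip a fox within hours, so the killing wounds may be gone before the collar alerts you. The most useful addition is a look inside the mouth, because a fox that bites back may retain feathers there.

Have rangers do this on site, before moving the head. They should note whether the jaws are closed, since material behind closed jaws is less likely to have entered after death. They should then inspect the teeth, cheeks, tongue and back of the throat, photograph feathers where they lie, and transfer them with clean forceps to a dry envelope. Feathers from the ground go in another. Foreign hair is worth keeping, though its value is untested.

At the laboratory, sample wound edges for DNA before skinning the head, neck and forequarters. Search the back of the neck and shoulders most closely, turning over all loose skin. You want punctures surrounded by hemorrhage, and you must separate talon wounds from the paired holes and crushing left by canines.

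Keep examining skulls and ribs, but change how you read them. An eagle can kill an Arctic fox without piercing its skull, and can sever ribs while eating. Look for tooth marks before attributing rib damage to a mammal, and even then it shows only who fed.

Send feathers for specialist or DNA identification, because wild foxes eat birds and corvids shed feathers on carcasses.

Code talon wounds with hemorrhage as eagle predation. Code eagle feathers in the mouth as probable eagle predation if nothing suggests another killer, and feeding signs alone as undetermined. An empty mouth rules nothing out, while good fat reserves only argue against starvation.

Fit your model with and without the probable cases. The evidence for these signs is thin and their error rates are unknown, so compare assignments with tracks, signs of struggle and your den images.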